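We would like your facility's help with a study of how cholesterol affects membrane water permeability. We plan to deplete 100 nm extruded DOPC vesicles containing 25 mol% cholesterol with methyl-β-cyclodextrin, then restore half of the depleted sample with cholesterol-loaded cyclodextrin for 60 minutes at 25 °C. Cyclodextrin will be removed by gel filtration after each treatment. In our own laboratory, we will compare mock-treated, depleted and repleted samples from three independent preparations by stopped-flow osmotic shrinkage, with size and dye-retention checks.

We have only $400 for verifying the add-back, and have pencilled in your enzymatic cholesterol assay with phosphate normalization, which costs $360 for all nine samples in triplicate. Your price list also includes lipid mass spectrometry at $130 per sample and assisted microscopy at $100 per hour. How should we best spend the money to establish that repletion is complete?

Complete repletion means that the cholesterol to phospholipid ratio returns to that of your mock sample, about 0.33. With triplicates, I would expect the enzymatic and phosphate assays together to give that ratio to around 5%, which corresponds to about one mol% cholesterol. A shortfall smaller than that is unlikely to show in your shrinkage rates. Material should not be limiting either, since 100 µL of 1 mM lipid contains 25 nmol of cholesterol and 75 nmol of phosphate.

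My first concern would be cholesterol still held by cyclodextrin, because the assay would count it as restored. However, those complexes are only a few nanometres across and should separate well from 100 nm vesicles on your column. Even if the donor solution held twice as much cholesterol as the vesicles, 1% carryover would raise the reading by only 2%.

I also wonder about losing DOPC to the cyclodextrin or the column, but phosphate normalization accounts for that, and your size and dye-retention checks should reveal serious damage or large precipitates. Could the returned cholesterol sit only in the outer leaflet? It crosses a fluid DOPC bilayer in seconds or less, so an hour is ample. Nor is there another compartment for it to hide in, as there would be in a cell, so the bulk ratio should describe the membrane whose permeability you measure. The donor could undershoot or overshoot 25 mol%, but the assay would show either.

Mass spectrometry would cover only three samples for $390, losing your replication to identify lipids you already know. It would not distinguish membrane cholesterol from carryover either. Four hours of microscopy would tell you less, because these vesicles are below ordinary optical resolution and cholesterol stains are poorly quantitative.

I am confident that your pencilled choice is the best one. Spend the $360 on all nine samples, and compare each repleted sample with the mock from the same preparation.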